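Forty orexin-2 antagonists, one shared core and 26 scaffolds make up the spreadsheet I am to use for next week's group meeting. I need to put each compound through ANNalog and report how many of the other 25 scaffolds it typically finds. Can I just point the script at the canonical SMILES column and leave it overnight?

That would probably find only about one scaffold per compound. Core-first strings should roughly quadruple that, and forcing the core adds more.

I'll match the core, reshuffle with RenumberAtoms and write with canonical=False until _smilesAtomOutputOrder shows the core leading. Those opening tokens become the decoder's prefix, with variable sites left open. Then I'll take 5,000 multinomial samples each and average the fraction of the other 25 Bemis–Murcko scaffolds recovered.

Tonight's job will use the rewritten column with the core forced.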